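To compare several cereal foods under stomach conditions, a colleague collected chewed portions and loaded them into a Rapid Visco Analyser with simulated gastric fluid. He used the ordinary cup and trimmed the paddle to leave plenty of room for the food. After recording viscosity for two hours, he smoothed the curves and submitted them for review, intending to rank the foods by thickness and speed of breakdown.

These curves arise from the torque needed to turn the paddle, whether or not the contents are mixing. Chewing binds food into a lump that can revolve intact inside a smooth cup. Trimming the paddle probably encourages this, and the resulting viscosity error could run in either direction.

He should refit a standard paddle and mount three plastic baffles, measuring 1 × 1 × 50 mm, vertically and evenly around the wall. With the clearance down to roughly 1 mm, the lump is worked against stationary edges. He should first make sure that nothing rubs, loosens in warm acid or rides on the paddle.

He can then repeat each food three times in random order, at 12.5% solids, pH 3 with pepsin, 37 °C and 120 rpm, saving a reading every second for two hours.

The smoothing should also go. Short spikes probably record pieces catching at the baffles, and their disappearance gives a qualitative guide to disintegration. He should check breakdown by neutralising and wet-sieving that day, and rank thickness from the final baseline, treating the values as relative.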